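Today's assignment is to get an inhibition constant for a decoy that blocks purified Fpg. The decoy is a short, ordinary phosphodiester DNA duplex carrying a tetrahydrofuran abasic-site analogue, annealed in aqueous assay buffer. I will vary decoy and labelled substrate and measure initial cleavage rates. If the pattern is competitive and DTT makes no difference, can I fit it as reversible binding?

An unhelpful thiol would mislead me with 2-thioxanthine stored in DMSO. There, a disulfide in the stock oxidises Fpg's zinc finger and ejects zinc, and equimolar thiols give only slight protection. My inhibitor, though, is sulfur-free DNA in buffer. It cannot form a disulfide and brings no oxidant with it. It mimics a repair intermediate that Fpg binds but cannot cut, so DTT has nothing to rescue. I will run the concentration series as planned, fit the usual competitive model and report the Ki.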